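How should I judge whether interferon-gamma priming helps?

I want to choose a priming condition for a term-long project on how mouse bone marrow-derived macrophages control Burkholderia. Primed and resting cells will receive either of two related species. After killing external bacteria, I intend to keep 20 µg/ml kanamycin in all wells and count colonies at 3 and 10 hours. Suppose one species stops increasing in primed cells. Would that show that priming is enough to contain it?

**Best answer:** Remove the kanamycin after a short kill step, before judging priming. Wash thoroughly, continue in antibiotic-free medium, and plate supernatants beside lysates to detect extracellular regrowth. For each species, divide the 10-hour count by the 3-hour count, then compare that ratio between primed and resting cells.

In these macrophages, seven hours at 20 µg/ml lowers recovery of two related Burkholderia species, even though it barely kills in medium. The more sensitive one looks less able to survive, whereas both multiply similarly without drug. You could therefore credit interferon-gamma alone with containment that depends partly on kanamycin.

Why would so little drug matter? Most likely the macrophages take it up, exposing the bacteria within and hitting the more sensitive species hardest. It might instead suppress extracellular or surface-attached growth that adds to drug-free counts. Your decision is the same under either explanation, because a gap that needs kanamycin is poor evidence about macrophage control. Pick your priming condition from the antibiotic-free results.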